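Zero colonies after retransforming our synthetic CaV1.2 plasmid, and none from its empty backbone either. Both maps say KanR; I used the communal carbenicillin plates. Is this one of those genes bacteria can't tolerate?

No, this is the wrong antibiotic. KanR gives no protection against carbenicillin, which explains why the empty backbone failed too.

- Retransform both with 1 to 10 ng of DNA, recover for an hour in SOC without antibiotic, and plate on 50 µg/mL kanamycin. Any leftover recovery culture in the fridge is worth plating too.
- If both fail again, test the competent cells with pUC19 on carbenicillin, and check the DNA and kanamycin plates.
- Suspect toxicity only if the backbone grows and CaV1.2 does not.

CaV1.2 plasmids can rearrange, so use NEB Stable or Stbl3 at 30 °C if you have them, and allow up to two days for colonies. Include small ones when picking, and check your prep by whole-plasmid sequencing.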